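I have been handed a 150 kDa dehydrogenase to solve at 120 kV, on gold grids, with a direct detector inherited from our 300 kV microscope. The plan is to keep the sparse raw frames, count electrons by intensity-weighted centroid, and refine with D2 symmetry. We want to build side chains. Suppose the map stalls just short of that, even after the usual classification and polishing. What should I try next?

All those refinements inherit one early decision, which is to let the balance point of a smear stand for its beginning. That is safe for a symmetrical smear. With a lopsided one, a little signal far out moves the balance point a long way, and later processing treats the wrong position as fact.

My smears are charge clusters, and the big ones become commoner below the detector's design voltage. Their weak outskirts, probably from backscatter, would pull my counts away from the entry points. I could spend weeks discarding good particles over blur introduced by counting.

I would have guessed that using every intensity must beat picking the brightest pixel. Yet at 120 kV, for events of five pixels and up, the brightest pixel clearly wins, and keeping the whole footprint does better again. That ranking rests on one detector model, so I will check ours.

My next move will therefore be to recount. Small events keep their sub-pixel centroids, while each event of N pixels, starting at N = 5, contributes 1/N to every pixel it covers. With alignments fixed, I will plot signal-to-noise relative to the original counting, hoping for about a fifth more at half Nyquist. Resolution may hardly move in that test. Since a small protein can also align better in cleaner images, I will then rerun the recounted movies from motion correction onward.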